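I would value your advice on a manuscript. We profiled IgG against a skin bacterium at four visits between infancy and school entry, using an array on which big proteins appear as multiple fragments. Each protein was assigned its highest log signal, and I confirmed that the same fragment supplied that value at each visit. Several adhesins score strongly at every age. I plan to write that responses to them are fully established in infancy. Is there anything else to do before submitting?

Please look beneath those top fragments before making that claim. A region that plateaus early, or saturates the assay, supplies the maximum at every visit even while responses to the rest of the adhesin mature. Your confirmation would pass in either case.

Return to the normalised log data and obtain, child by child, the Pearson correlation over visits for each pair of fragments. Average these across pairs and children for each protein. Adhesins that show no more agreement than background proteins deserve particular attention. Graph their fragments by age, and see whether the raw intensities approach the ceiling.

If weaker fragments change under a steady leader, recalculate the score as the arithmetic mean of every fragment's log signal, with the leader retained and the same fragments at all four visits. Compare this with your original curve. Some flattening will remain, so present the leading region and the others separately if necessary, and restrict your claim to that region.

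This effect is not known to be widespread. If every fragment is steady and unsaturated, your interpretation stands.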